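Cdkn1a, a gene switched on by the damage regulator p53, can rise strongly in fibroblasts whose p53 is supposedly disabled by large T protein. Under severe, lasting DNA damage, enough p53 probably escapes restraint. An intervention sufficient for one outcome, here endless division, need not equal deletion.

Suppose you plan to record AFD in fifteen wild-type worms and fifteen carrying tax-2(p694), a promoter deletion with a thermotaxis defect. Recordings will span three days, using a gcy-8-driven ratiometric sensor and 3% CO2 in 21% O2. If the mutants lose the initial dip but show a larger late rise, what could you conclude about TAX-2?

This design also infers absence from a phenotype, so unnoticed function could masquerade as a separate pathway. The allele stands where large T does, and the late rise where Cdkn1a does. You might declare the rise TAX-2-independent.

That would be wrong: it is absent in the null tax-2(ot25). Why p694 enhances it is unresolved, and leftover expression is just one possibility. Both alleles appear to lose the dip, making that the safer finding, and neither loses everything. Before reporting:

1. Cross the same sensor into ot25, genotyping faint animals, since the null reduces gcy-8 activity.
2. Image both alleles, with longer exposures for the null and wild types at each setting.
3. Calculate the ratio change separately for dip, late rise and removal spike.
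4. Call a phase absent only if a wild-type-sized change would exceed the noise.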